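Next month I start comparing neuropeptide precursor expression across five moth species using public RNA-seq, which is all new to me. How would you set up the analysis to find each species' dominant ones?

I'd build a curated precursor set for each species and rank precursors within each sample by read depth over the coding sequence (CDS). Whole-transcript TPM often agrees, but reads piled in a long 3′ UTR can put a barely made peptide near the top. Then compare ranks across species, since raw values aren't directly comparable between species or studies.

Choose the data first, because tissue and stage can outweigh species differences. Search the SRA for the same tissue, stage and ideally sex, with similar library preparation (not 3′-tag) and at least three biological replicates of around 20 million reads. Brain or head is the best starting point, although it underrepresents gut and ventral nerve cord peptides.

Use an annotated genome where available, or assemble with Trinity after trimming with fastp, and check completeness with BUSCO's Lepidoptera set. Neuropeptide genes are short and often missed, so search each assembly with known Bombyx mori and Manduca sexta precursors using tblastn at a relaxed E-value, around 0.01 to 1. Verify hits with SignalP and by inspecting CDS boundaries, cleavage sites and mature peptide motifs. Add missing transcripts to the reference and remove duplicates. If you use TransDecoder, lower its 100 amino acid minimum to about 40.

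For TPM, run Salmon on the whole transcriptome with automatic library detection and sequence and GC bias correction, then sum isoforms to genes with tximport. The nf-core/rnaseq pipeline handles most of this if you have genomes. For depth, use its STAR alignments, or align to the full assembled transcripts. Divide aligned bases within each CDS by its length, counting overlapping mates once and multimappers fractionally. Match genes across species with OrthoFinder, checking by eye, and report expanded families such as the bombyxins as totals too.

For each species, show the median rank and each precursor's share of summed neuropeptide CDS depth, calling it dominant if it stays in the top five or ten across replicates and, ideally, studies. Very short or fragmented transcripts quantify less reliably, and how often UTRs mislead in moths is unknown, so inspect coverage for your top hits and wherever the two rankings disagree. Check that reads cover the mature peptides. These are transcript rankings, and peptide levels can differ because some precursors yield many copies.

Take your best-annotated species all the way through first. Before calling any gene absent from the others, search their raw reads for it.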